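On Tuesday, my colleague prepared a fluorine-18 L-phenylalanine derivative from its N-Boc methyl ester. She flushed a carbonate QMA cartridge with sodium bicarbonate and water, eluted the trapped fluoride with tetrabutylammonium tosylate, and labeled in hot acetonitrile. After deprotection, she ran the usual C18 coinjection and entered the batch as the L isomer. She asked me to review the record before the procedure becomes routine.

The L assignment is unsupported, because C18 cannot separate enantiomers. This precursor probably racemized almost completely. Tosylate releases base from the cartridge and helps little compared with hydroxide, while bicarbonate makes the eluate more basic than a water rinse alone.

She should omit the bicarbonate and, above all, switch to an N-trityl tert-butyl ester, which appears to preserve configuration far better. That guidance comes from limited evidence on tyrosine derivatives, so she should compare precursor and product enantiomeric excess using chiral HPLC that demonstrably resolves the racemates.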